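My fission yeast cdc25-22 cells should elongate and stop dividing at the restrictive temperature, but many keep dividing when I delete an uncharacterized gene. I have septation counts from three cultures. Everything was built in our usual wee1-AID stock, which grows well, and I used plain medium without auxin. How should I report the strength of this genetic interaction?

First find out how much of it belongs to the deletion. An uninduced degron can leave as little as about a tenth of the normal protein, with or without TIR1. Wee1 opposes Cdc25, so a shortage that your stock tolerates could be enough to rescue cdc25-22. A common background does not protect you from that.

Make wild type, each single mutant and the double mutant with both tagged and untagged wee1, beginning with the untagged double and tagged cdc25-22. Compare Wee1 levels at matched cell cycle stages, using an antibody to Wee1, because an anti-tag antibody misses the reference.

For each background, report the dividing fraction of the double mutant minus that of cdc25-22, with uncertainty from independent cultures. Rescue in untagged cells belongs to the deletion, rescue of tagged cdc25-22 belongs to the tag, and rescue that needs both is a joint effect. If Wee1 is low, check whether restoring it brings back the arrest. Many tags prove harmless, so if levels and mutant phenotypes match, report the interaction as usual.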